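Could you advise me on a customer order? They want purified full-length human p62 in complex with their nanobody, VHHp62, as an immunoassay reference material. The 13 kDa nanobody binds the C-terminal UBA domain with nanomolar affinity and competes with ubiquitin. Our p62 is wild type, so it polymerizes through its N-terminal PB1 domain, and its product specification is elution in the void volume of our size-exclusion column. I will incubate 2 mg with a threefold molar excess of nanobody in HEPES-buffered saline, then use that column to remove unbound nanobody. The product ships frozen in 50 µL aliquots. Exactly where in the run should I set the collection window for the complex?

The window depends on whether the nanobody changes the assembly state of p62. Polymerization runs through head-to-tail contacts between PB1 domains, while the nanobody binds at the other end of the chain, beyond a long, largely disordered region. What if binding at that distant end loosened the assembly anyway? Smaller species would enter the pores, and a void-only collection would send your product to waste. If the polymer held, the extra mass would leave it in the void. The stated facts favour the second outcome and give no hint of an exception, but they do not include any measurement of assembly with nanobody present.

Here the answer comes only from limited experimental evidence on this particular binder: VHHp62 tends to disassemble p62 oligomers, shifting the protein to about where a polymerization-defective PB1 mutant elutes. Neither the shift nor its size can be worked out from the epitope, and its cause remains unexplained. Other UBA binders need not behave alike.

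Plan to collect the complex substantially after the void, in the included fractions near that mutant's position and ahead of the free nanobody, because little may remain in your usual window. Before committing the 2 mg, run a small portion at the same concentrations to locate the shifted peak, and check on a gel that it contains both proteins.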